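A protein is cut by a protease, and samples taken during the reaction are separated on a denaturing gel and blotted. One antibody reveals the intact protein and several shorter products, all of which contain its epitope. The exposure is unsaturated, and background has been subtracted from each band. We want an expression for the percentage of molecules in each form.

An antibody can give very different signals per molecule for a protein and its fragments, even when all retain the whole epitope. A band's intensity is therefore I = rn, where n is its molar amount and r is that form's own response.

The raw share, I/ΣI, equals rn/Σ(rn), which reduces to the molar share when the responses are equal. Linear imaging and loading normalization leave unequal responses untouched.

Finding r requires measuring n without the antibody. Digest purified protein, identify the products by mass spectrometry, and run matched dilutions for Coomassie staining and blotting within both linear ranges. Stain intensity C roughly follows mass, so n ≈ C/M, where M is sequence-calculated mass. With reference blot intensity W, r = W/n.

Substituting gives percentage = 100 × (I/r)/Σ(I/r), an approximation covering only the tracked forms.

As r approaches zero, even an abundant fragment disappears. Spike the digest into denatured sample to check the factors and detection limits. Evidence for unequal responses is qualitative and comes from one protein, so measure your own.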